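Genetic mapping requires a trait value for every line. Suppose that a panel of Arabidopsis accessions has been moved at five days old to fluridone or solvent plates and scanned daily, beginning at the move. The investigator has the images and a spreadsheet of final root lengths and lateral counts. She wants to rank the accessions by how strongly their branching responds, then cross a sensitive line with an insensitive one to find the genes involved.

The choice of parents should rest on two traits, because fluridone raises lateral number on root laid down before the move and lowers it on root made afterwards. A line with two strong responses may have an unchanged total and be mistaken for insensitive. Ranking by whole-root density could lead to elongation genes, while ranking by new growth alone ignores the induction.

First, locate each tip in the earliest scan and carry that boundary through the series. If necessary, approximate it from initial root length.

Second, record emerged laterals and length for both segments at three to four days. For each accession and each segment, calculate:

Response = mean count on fluridone − mean count on solvent.

Expect a positive value for the older segment and a negative one for the younger. Rank them separately and never add them. An insensitive parent should be near zero for both.

Third, inspect the daily series, since timing may vary with accession and plate conditions. By day six, the phenotype reflects both a transient auxin excess, which probably causes the induction, and later carotenoid shortage. Stage primordia if the trait must represent initiation rather than quicker emergence. For a supplementary density, divide emerged laterals by the distance between the root–shoot junction and the youngest emerged lateral.

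Fourth, validate the parents before crossing. Another phytoene desaturase inhibitor should give the same pattern. Assay auxin in roots, separated from shoots, within 24 hours.

Finally, test pathways before favouring candidate genes. Abscisic acid and strigolactones are unlikely to be the main cause, which you can check with add-backs and inhibitor-treated mutants. Retinal at about 20 µM can reverse the changes in both segments, although its depletion is unproven. Read its short-lived rescue of elongation by day two.

Phenotype the progeny by transfer as well, because seedlings germinated on the inhibitor have no such boundary.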